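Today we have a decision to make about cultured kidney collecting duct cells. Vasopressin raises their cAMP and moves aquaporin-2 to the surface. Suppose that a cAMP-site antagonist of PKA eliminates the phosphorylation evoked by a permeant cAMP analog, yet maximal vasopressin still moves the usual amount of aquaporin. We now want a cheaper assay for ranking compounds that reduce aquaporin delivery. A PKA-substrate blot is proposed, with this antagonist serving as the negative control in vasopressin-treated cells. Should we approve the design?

Most people would approve it and start loading gels, reasoning that unchanged delivery means unchanged phosphorylation. But expect that negative control to lose part of its signal. The blot adds up many substrates in many PKA pools, while delivery may need only a small pool that stays saturated. Spare capacity, or reserve, belongs to each readout separately. Our screen could therefore reward compounds that dim bands without reducing maximal delivery.

Here is how we check. First, collect matched vasopressin curves for cAMP, phosphorylation and delivery. If delivery saturates early, that tells us nothing certain about the blot.

Second, choose vasopressin and analog doses that give similar phosphorylation, and add the antagonist. Divide the increase over basal with antagonist by the increase without it, then subtract from one. Expect nearly complete inhibition for the analog and partial inhibition for vasopressin. This is the comparison that decides whether our control is usable.

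Third, inhibit at another site, because the ranking can reverse. H89 competes with ATP but also hits other kinases, so confirm with the peptide PKI and an inactive control. Verify by blot that the peptide reached its target.

Fourth, measure aquaporin delivery across full curves with each inhibitor. Report the maximum and the control pEC50 minus the inhibited pEC50. Ten raised to that difference is the fold shift, which a saturating dose can conceal.

Fifth, inhibit adenylyl cyclase at submaximal vasopressin. If cAMP is well mixed and proportional to dose, leaving a quarter of synthesis should shift the curve fourfold. No shift suggests local saturation. To check for resistant cyclase, confirm that cAMP and phosphorylation fell, and ask whether a receptor making less cAMP is more vulnerable.

These expectations rest on limited smooth muscle evidence, with local cAMP inferred. Approve the blot as a substitute only if it tracks delivery in our own cells.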